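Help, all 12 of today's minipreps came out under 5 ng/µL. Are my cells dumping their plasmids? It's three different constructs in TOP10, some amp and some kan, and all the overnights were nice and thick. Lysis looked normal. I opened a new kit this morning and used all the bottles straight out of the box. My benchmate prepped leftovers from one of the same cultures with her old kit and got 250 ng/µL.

Your cells are almost certainly fine, and my bet is that the new kit's wash buffer hasn't had its ethanol added. It usually ships as a concentrate, and without ethanol it strips the DNA off the column and into the waste. Your benchmate's 250 ng/µL shows that the plasmid was there, and three constructs under two antibiotics wouldn't all vanish on the same day.

Check the wash bottle (Buffer PE in a Qiagen kit) for an unticked box on the lid, a low fill level and no smell of alcohol. Add the stated amount of 96 to 100% ethanol, avoiding denatured alcohol, then mix and date it. Since you've already used some concentrate, measure what remains and scale the ethanol to match. Twelve washes can take a large share of a small bottle. While you're there, add the RNase A to the resuspension buffer if it came separately, and keep that bottle in the fridge.

Today's eluates aren't worth using for digests or sequencing, but keep them until you have replacements, because a few microlitres will often still give transformants. If you have leftover cultures, prep those today. Otherwise, set up fresh overnights from your plates or the dregs in the culture tubes. Try one prep before committing all twelve, ideally alongside one using your benchmate's wash buffer. Include the one-minute dry spin, then let 30 to 50 µL of elution buffer sit on the membrane for a minute before spinning.

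If the wash turns out to have had ethanol already, or the test prep still fails, check whether another bottle needs alcohol added, and look for precipitate in the lysis and neutralisation buffers, which warming to 37 °C should clear. After that, swap her buffers and columns in one at a time to find the faulty component, and ask the supplier to replace that lot. Your cell pellets will keep at −20 °C in the meantime.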